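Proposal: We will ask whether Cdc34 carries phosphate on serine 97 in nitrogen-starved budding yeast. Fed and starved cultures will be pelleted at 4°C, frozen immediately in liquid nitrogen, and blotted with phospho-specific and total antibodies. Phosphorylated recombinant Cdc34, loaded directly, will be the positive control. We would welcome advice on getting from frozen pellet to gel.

Review: Phosphorylation drifting while harvested cells wait is the familiar hazard, and immediate freezing deals with it. The step you have left open, though, is one that neither control fully covers. A standard added at the end vouches only for detection, and recovering a protein doesn't show that its modification is still readable. An unsuitable preparation can therefore yield a false negative with every control in order.

In your case, a bright recombinant band and ample total Cdc34 could accompany empty phospho lanes, and you might abandon a site that the cells do use. The tempting choice, heating cells in SDS, can produce just this result at serine 97, even when phosphatases are inhibited. The reason has not been established.

Please write in a pilot comparing hot SDS with unheated bead lysis on two pellets of one fed culture. For the latter, use 300 µl of cold 50 mM Tris pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100, 50 mM NaF and protease inhibitors. Beat with 0.5 mm glass beads three times for a minute, cooling between rounds. Blot 50 µg of each together, and choose by phospho-to-total ratio before extracting any starved samples.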